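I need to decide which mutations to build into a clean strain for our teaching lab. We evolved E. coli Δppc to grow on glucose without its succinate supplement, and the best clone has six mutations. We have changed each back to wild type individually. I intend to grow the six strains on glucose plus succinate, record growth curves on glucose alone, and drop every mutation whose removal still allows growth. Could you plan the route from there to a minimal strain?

Take glucose out of the precultures before choosing anything. Even with succinate present, it can enrich new mutants that replace the reverted function, leading you to discard a mutation your rebuild needs.

Try xylose or glycerol with succinate, since both enter above the block by other routes. Either might still reward the bypass, so compare them and keep the medium that supports parent and revertants, preserves the parent's phenotype, and gives the least escape.

Then follow washed, independent cultures on glucose for at least five days. Drop only alleles whose revertants grow uniformly without new mutations, combine the rest, and test the rebuilt strain.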